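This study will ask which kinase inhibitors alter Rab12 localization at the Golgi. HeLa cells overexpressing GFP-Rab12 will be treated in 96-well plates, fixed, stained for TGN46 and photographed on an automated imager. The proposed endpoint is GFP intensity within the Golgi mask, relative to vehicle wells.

Wells will be extracted before fixation, because cytosolic Rab12 would otherwise swamp the mask, regardless of tag orientation. After two washes in chilled 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, cells will receive 40 µg/mL digitonin in this buffer for 5 minutes on ice. A rinse, 5 minutes in fivefold buffer and another rinse will precede fixative. The endpoint will represent retained protein only.

Because performance differs among laboratories, a pilot plate must show soluble GFP washout and Golgi morphology matching unextracted wells.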